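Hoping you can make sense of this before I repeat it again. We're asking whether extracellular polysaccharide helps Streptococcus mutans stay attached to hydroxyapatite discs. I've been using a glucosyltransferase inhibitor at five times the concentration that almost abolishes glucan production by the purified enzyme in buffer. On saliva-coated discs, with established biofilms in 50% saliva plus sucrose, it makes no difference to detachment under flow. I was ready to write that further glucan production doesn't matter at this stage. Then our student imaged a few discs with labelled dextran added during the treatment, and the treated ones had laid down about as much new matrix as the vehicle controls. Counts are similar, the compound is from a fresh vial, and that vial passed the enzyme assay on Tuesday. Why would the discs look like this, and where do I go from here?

The inhibitor most likely isn't inhibiting the enzymes on your discs, so hold off on that conclusion. The imaging suggests that glucan synthesis continued, and Tuesday's assay only shows that the compound works on soluble enzyme in buffer.

I'd consider these causes, in order:

1. Saliva or sucrose lowers its potency. Salivary proteins can bind the compound, particularly if it is polyphenolic or hydrophobic, and sucrose will outcompete a competitive inhibitor. Fivefold is a slim margin. Raise the dose, pretreat without sucrose, or use less saliva during treatment.
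2. The enzymes on the disc are less sensitive. Surface-adsorbed Gtfs often resist inhibitors that work in solution, and S. mutans has GtfB, C and D, whereas you may have assayed just one. Choose the dose against adsorbed enzyme, or change inhibitor.
3. The biofilm binds or degrades the compound. Supply it continuously, in a larger volume, or use thinner biofilms.
4. The label is binding to old matrix. Dextran can stick to glucan-binding proteins without new synthesis. Run a labelled disc without sucrose and subtract that background.

To separate the first three, run dose responses with purified enzyme in buffer, in your exact saliva and sucrose mixture, and adsorbed to saliva-coated hydroxyapatite. Also test spent treatment fluid in the enzyme assay, alongside spent vehicle fluid. The step where inhibition disappears tells you what to fix. Then confirm on discs that accumulation of alkali-soluble, water-insoluble glucan really falls, using the phenol-sulfuric acid assay against a disc harvested at the start. Check counts and pH at any higher dose.

You can also answer the biological question without the inhibitor. Move established biofilms from sucrose to equivalent glucose plus fructose, such as 0.5% each in place of 1% sucrose, which maintains acid production while removing the Gtf substrate. Rinse well and compare detachment. That tests the need for further synthesis, while mutanase plus dextranase treatment tests whether existing glucan holds the cells on.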